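Anyone testing a luminescent DNA damage sensor would assume that plenty of peroxide gives plenty of light. Yet I read that customary doses suppress a split-luciferase sensor, possibly by oxidative interference, although the polymer it detects is present. A sound sensor looks broken.

My other reading concerns bacteria lacking efflux pumps. A gene used to indicate iron shortage rises, but it is being driven by an envelope stress response, and other iron-regulated genes stay level. In both cases the intervention has its own route to the indicator.

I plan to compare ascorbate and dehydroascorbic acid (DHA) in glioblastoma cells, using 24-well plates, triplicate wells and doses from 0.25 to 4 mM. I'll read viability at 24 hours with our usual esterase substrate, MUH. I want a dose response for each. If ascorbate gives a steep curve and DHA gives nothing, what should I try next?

My indicator depends on enzymes inside the cells I'm dosing, so it could be pushed up or down regardless of how many remain. DHA corresponds to the peroxide or the pump mutation, and esterase activity to the light or the gene. If each remaining cell cleaved more MUH, I could miss a real deficit and waste weeks raising the dose. That mechanism is untested.

What is known is that in glioblastoma cells, 4 mM DHA can leave MUH nearly unchanged while sulforhodamine B (SRB) protein staining falls by up to half, with counts supporting the loss. The assays agree for ascorbate, so the flat curve is the one to confirm. Lowering the dose helps the peroxide sensor, but I need another readout.

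I'll keep my doses and run separate 24- and 48-hour plates. After reading MUH, I'll wash twice with cold PBS, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain those wells with 0.4% SRB. If staining and parallel counts both fall, I'll report both assays and call DHA active, though weaker than ascorbate.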